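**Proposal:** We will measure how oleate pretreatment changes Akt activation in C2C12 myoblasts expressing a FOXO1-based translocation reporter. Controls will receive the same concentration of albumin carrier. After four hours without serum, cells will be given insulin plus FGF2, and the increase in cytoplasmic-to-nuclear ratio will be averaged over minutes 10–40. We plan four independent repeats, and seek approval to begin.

**Review:** Albumin can have effects of its own, but the matched carrier accounts for them. My reservation concerns equating a reporter with a single kinase right after an abrupt, mixed stimulus. Neighbouring pathways fire then too, and any that reach the reporter add to its signal. Export in minutes 10–40 might thus exaggerate Akt activity, and obscure a real change caused by oleate.

This is only a suspicion in myoblasts. It comes from starved MCF10A cells, in which EGF plus insulin produces a short-lived rise despite Akt inhibition, probably via other kinases. There, the reporter is Akt-specific only from about one hour onward.

Before the repeats, run an extended time course with unstimulated controls, comparing stimulated cells under vehicle and under each of two distinct Akt inhibitors, such as MK2206 and ipatasertib. Calculate the share of the vehicle response that resists each drug at each time. Average only over a period when both shares stay near zero, with and without oleate.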